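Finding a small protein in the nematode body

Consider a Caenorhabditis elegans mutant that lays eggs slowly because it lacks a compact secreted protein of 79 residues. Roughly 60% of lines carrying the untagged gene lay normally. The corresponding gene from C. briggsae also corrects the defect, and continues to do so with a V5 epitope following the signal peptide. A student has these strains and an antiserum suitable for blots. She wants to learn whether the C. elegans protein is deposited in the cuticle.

The natural shortcut is to insert V5 at the equivalent site and trust the resulting pictures. Yet the ability to do a job and the ability to carry a tag are separate properties. Orthologs can retain the first while differing in surface charge, processing or the way their ends fold against the core. An addition harmless to one can leave the other with no activity, and the inactive molecule may still arrive at its normal destination. The frequency of this outcome is unknown, so each pairing of protein, tag and site needs its own rescue test.

Begin by examining any structural or mutational information. Important residues near the insertion are a reason to expect trouble. Then prepare for total failure of the preferred fusion by making, alongside it, one with a shorter tag and one tagged elsewhere. Freeze the working C. briggsae fusion strain. Its value lies in its demonstrated activity, and there is no rule that foreign proteins accept tags better.

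Next, size a pilot. If a fraction p of untagged lines rescues, examine ln(0.05)/ln(1 − p) lines, rounded up, for a 95% chance that an equally active fusion rescues at least once. Here p is 0.6, which calls for four lines per design.

Count eggs laid per hour in those lines, the wild type, the mutant and the untagged complement. Check that each fusion is secreted and has the predicted size. Scale up only after seeing rescue. When several lines secrete intact protein and still lay slowly, change the design, because further injections will reproduce the same defective molecule.

If no native fusion works, stain the C. briggsae fusion and describe it explicitly as a surrogate. Finally, whichever protein was imaged, blot cuticle and soluble fractions from wild-type worms for the untagged protein. Include markers for each compartment and a cytoplasmic control for carryover from broken cells.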